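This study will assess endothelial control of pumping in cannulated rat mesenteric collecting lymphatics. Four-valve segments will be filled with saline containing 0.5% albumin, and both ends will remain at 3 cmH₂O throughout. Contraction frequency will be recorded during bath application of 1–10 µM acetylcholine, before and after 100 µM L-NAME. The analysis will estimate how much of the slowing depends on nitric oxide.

The stimulus here is acetylcholine, with no imposed pressure gradient. Long segments cause trouble when flow is the stimulus, because they probably receive too little shear. Those experiments need two-valve segments or 1 mM luminal L-arginine, with blockade done in unsupplemented vessels.

Acetylcholine stimulates the endothelium directly and should slow these vessels by roughly 30%, so we will retain their length and ordinary saline. We will calculate percentage slowing from each preceding baseline, repeat after 20–30 minutes of L-NAME, and report the mean paired difference with its confidence interval.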